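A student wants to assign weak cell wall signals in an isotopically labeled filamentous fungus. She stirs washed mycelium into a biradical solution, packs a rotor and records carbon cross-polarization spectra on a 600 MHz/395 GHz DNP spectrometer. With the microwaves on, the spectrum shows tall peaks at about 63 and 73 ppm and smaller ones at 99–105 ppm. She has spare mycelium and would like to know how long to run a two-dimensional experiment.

**Question 1. What must she measure before choosing a run time?**

She needs the enhancement of the wall itself. The tall peaks may be largely glycerol, which can be polarized while the wall gains nothing. She should repeat the spectrum with the microwaves off, changing nothing else, and calculate ε = I(on)/I(off) for the anomeric signals at 99–105 ppm. Noise-limited averaging time scales as 1/ε², so a sample with ε near 1 needs about 900 times as long as one with ε near 30.

**Question 2. Suppose the solvent is enhanced but the wall is not. Should she stir for longer?**

No, she should grind the mycelium in the solution. Stirring can fail no matter how long it continues, most likely because the radical cannot approach the compact, partly water-repelling polymers unaided.

She should prepare fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume) and add 50 µL to about 5 mg of washed, moist mycelium. The decisive step is to work this thoroughly with a mortar and pestle for 10–15 minutes, which brief kneading cannot be trusted to replace. She then packs about 3 mg of hydrated material into a 3.2 mm sapphire rotor and cools it to about 100 K. If she fears that fresh cells will reduce the radical, thorough washing and cold grinding come before any cut in grinding time.

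**Question 3. How will she know that the new sample is ready?**

She should remeasure the anomeric enhancement and determine the buildup time there too. Roughly 30-fold and 3–5 seconds indicate well-distributed radical. Low wall enhancement with sluggish buildup means she should grind again, whereas unenhanced solvent directs her to the radical and microwaves. These benchmarks have had little testing across species, so her schedule should follow her own values. Conventional spectra taken before and after grinding will help her check that the structure she is assigning has survived.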